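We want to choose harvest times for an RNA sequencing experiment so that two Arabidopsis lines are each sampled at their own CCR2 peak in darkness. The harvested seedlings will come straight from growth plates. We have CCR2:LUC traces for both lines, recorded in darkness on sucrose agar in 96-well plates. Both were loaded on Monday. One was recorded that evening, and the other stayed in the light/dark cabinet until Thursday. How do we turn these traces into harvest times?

Record both lines again, starting at dusk on transfer day. Each extra light/dark cycle in wells can delay phase, so over the first three cycles:

observed peak ≈ undelayed peak + cycles × 1 hour.

Subtracting one line's peak from the other's therefore leaves their true difference plus about three hours, which would misplace your harvest. That slope comes from one laboratory, so remeasure instead of correcting.

Waiting also damps rhythms until some cannot be fitted. Before trusting peaks, calculate mean relative amplitude error (RAE) as (sum of fitted RAEs + failures) / total seedlings. Higher means weaker.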